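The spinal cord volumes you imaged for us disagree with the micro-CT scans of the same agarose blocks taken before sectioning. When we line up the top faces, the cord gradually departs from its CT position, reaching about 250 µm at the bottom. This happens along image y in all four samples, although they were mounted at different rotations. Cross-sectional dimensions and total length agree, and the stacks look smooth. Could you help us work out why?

My best bet is a shear in our volumes. The error follows image y regardless of mounting, which points to our system, and a tiny sideways shift per section can add up to 250 µm while leaving smooth stacks with essentially unchanged dimensions. I'd consider these causes in order:

1. The blade nudges the block the same way at each cut, which logged positions would miss. This mechanism is unproven, so we should check whether the drift follows the cutting direction.
2. The z stage travel is not perpendicular to the cutting plane, so each lift also moves the block along y. Over 10 mm, 250 µm needs only 1.4 degrees. We would realign the stage and blade.
3. Our acquisition or stitching adds a small y offset per section. We can check the logged positions and raw tiles, then restitch.
4. The first cut face is tilted relative to the original top face in CT, so matching them introduces a rotation. Registering on the whole cord would fix that.

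Could you send the CT volumes? The quickest test is to register them without constraining the top faces, first rigidly and then allowing y to shear with depth. If rigid registration fits both cord and block edges, it is the fourth cause. Similar shear in all four supports the first three.

A constant shear is correctable without reimaging, and we can estimate it from three samples and validate on the fourth. If the drift is nonlinear or varies between samples, we would align each section to CT and check for block creep. Aligning neighbouring sections on the cord itself would also erase real tilt.

In future blocks, we should embed fluorescent spherical beads spanning several sections. A sphere's cross-sections share one centre, so we can solve for every plane's offset independently of anatomy.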